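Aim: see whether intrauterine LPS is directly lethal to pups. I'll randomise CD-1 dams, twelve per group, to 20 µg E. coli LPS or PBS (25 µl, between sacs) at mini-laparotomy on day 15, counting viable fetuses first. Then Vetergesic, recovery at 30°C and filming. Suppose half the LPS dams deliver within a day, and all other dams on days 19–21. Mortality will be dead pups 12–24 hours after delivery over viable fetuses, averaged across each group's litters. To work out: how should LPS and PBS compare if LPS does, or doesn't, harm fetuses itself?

Let's first suppose LPS only triggers labour. Six dams deliver by day 16, when mouse lungs are too immature to sustain life, so essentially all their pups die. If we assume roughly 15% background loss at term, PBS mortality is 15%, while LPS mortality averages 100% and 15%, giving about 58% without any direct harm.

Now suppose LPS also kills fetuses. The preterm litters cannot exceed 100%, so harm concentrated in them leaves us at 58%. Even doubling term losses only takes us to 65%. Prematurity therefore dominates the comparison, and we have no preterm PBS litters to match against.

We should expect much higher pooled mortality with LPS either way, so that measure cannot answer the question. We should report preterm delivery separately and compare the six term LPS litters with the twelve PBS litters. Similar mortality would suggest prematurity explains the excess, while higher mortality would indicate additional harm, though these dams may be the weaker responders. To assess the early litters, we need fetal heartbeats before labour, by ultrasound or timed necropsy. Even deaths found then could reflect maternal or placental inflammation rather than direct action on the fetus.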